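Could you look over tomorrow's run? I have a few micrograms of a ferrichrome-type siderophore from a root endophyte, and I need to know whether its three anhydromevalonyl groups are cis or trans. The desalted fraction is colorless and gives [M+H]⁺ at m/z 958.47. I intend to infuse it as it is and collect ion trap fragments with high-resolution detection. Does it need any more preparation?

Go ahead and infuse the fraction as it is. Extra preparation is needed when these siderophores carry iron, because the cis and trans complexes yield similar fragments. Such a sample would be orange and appear at m/z 1011.38. Your colorless material at 958.47 is already the free ligand, so a chelator treatment would only waste some of it.

Select the protonated ion, start at roughly 35% normalized collision energy, and repeat a little above and below that setting.

Call it trans if you see many fragments, including an intense 828.399 accompanied by 716.35. The former marks the departure of internal hydroxyornithine (130.074 Da) with the three acyl groups still attached. Call it cis if there is little besides 846.42, 734.37 and 622.32, which arise from consecutive 112.052 Da acyl losses. Measure any small 828 peak against the precursor, since a gap of 130.063 Da is merely acyl plus water.

Describe the result as an MS/MS assignment. Few compounds underpin the rule, so an ambiguous spectrum calls for authentic standards.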